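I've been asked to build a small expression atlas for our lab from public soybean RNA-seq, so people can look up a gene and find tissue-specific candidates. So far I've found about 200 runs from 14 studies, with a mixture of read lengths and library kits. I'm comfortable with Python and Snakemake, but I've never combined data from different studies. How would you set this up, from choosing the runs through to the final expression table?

I'd reprocess everything from raw reads through one Salmon workflow, keeping study labels throughout. Check the existing Soybean Expression Atlas first, since it may already cover your runs.

Pull metadata from ENA and curate tissue, stage, cultivar, treatment and kit against the papers. Keep untreated, replicated poly(A) libraries, exclude 3′ tag data, and merge runs from the same library. Use about ten tissue categories, ideally each represented in at least two studies.

Trim with fastp and build a decoy-aware index from one Williams 82 release (k=31, or 23 if you have 50-base reads). Run Salmon with -l A, --seqBias and --gcBias, then summarize to genes with tximport.

Wm82.a2 annotates dozens of ribosomal DNA segments as genes, so uneven rRNA carryover could make them look tissue-specific. In whichever release you use, flag models matching nuclear or organellar rRNA (about 90% identity over 100 bases), drop them and rescale TPMs, keeping ribosomal protein genes. Record each library's rRNA fraction.

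As starting thresholds, require 10 million assigned fragments and 60% mapping. Check PCA and tissue markers for mislabeled samples.

Take the median TPM per tissue within each study, then the median across studies, so large experiments don't dominate. Skip ComBat, which can erase biology when tissue and study are confounded. For formal tests, use DESeq2 on counts with study plus tissue, where tissues overlap between studies.

Shortlist genes with tau above 0.85 on log2(TPM+1) and at least 10 TPM in their top tissue, favoring agreement between studies. Publish sample and tissue tables with supporting study counts, and list each gene's closest duplicate, since soybean paralogs can share reads.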